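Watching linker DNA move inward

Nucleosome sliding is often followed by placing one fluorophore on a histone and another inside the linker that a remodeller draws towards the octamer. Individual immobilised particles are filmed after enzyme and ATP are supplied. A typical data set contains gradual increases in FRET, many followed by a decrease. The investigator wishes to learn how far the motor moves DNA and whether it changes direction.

Reading every increase as translocation and every decrease as reversal can exaggerate both. The fluorophore must pass into the closely wrapped core, and it may hinder sliding so that the DNA slips back. In addition, an enzyme that merely binds can generate a slow increase about half as large, with resets about as common as those seen with ATP.

Begin with the substrate. Prepare entry-labelled, exit-labelled and unlabelled nucleosomes with the same linkers, remodel them under the same conditions, and resolve them on a native gel. Note where the products run, and calculate for each lane:

fraction shifted = product intensity / total nucleosome intensity

A lower value for the entry-labelled particle indicates that the probe interferes.

Next, film four conditions: no enzyme, enzyme without nucleotide, enzyme with a non-hydrolysable ATP analogue, and enzyme with ATP. Keep to one octamer labelling class and exclude blinking and bleaching. Tabulate peak heights and reset frequencies, assigning to hydrolysis only what exceeds the controls.

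Then examine the decreases. A sharp return to the original level after a gradual climb suggests slippage more than onward travel, particularly if it recurs.

Where the label hinders sliding, conclude that DNA is drawn inward and that resets may be dye-induced abortive attempts. Such events establish neither bidirectionality nor processivity. Where sliding is normal and resets need ATP, true reversal or passage beyond the histone dye remains reasonable. Work lacking these controls should acknowledge both possible artefacts.

Measure productive steps with an exit-side fluorophore, which recedes from the core. Leave the entry linker long, as one of only about 10 bp may support no more than binding-sized changes.

Obstruction is documented for a single enzyme and label site, its steric basis is unproven, and other laboratories' experience varies. Test it locally by altering the dye or attachment and asking whether gel sliding and resets change in parallel. Shifting the dye outward is not enough, because either explanation predicts a similar, later peak.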